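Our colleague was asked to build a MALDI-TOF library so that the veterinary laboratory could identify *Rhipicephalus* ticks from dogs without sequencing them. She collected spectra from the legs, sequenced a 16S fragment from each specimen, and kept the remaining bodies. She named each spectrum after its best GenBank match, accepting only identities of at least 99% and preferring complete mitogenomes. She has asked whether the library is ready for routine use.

**Review.** The library should wait until the records supplying its names have been checked. A mislabelled record passes a 99% threshold easily, whatever its length, and every later spectrum matching that entry would inherit the error.

She should list the region's dog ticks, including synonyms, and mark those lacking 16S references. Such gaps matter because no rival hit will reveal the mistake. She should then collect several independent, morphologically identified references per species, sequencing vouchers where necessary.

The decisive step is to trim these references, her reads and her best hits to the same amplicon and build a bootstrapped maximum-likelihood tree. Any hit that sits with another species, or far from its own, should be withheld pending verification. It could represent a real lineage, so the tree alone does not prove an error.

A spectrum should enter the library when the checked 16S assignment agrees with morphology and COI. Suspected hybrids need nuclear markers, and unresolved ticks should remain provisional vouchers. Finally, she should challenge the library with known specimens that contributed nothing to it.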